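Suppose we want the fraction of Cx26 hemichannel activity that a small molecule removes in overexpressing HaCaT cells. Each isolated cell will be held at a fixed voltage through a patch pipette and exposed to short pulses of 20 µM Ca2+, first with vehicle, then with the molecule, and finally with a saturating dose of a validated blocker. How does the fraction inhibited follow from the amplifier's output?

Begin with what generates the signal. For N channels with open probability P and unitary conductance g, the current is I = NPg(V − E) + L, where V is the clamped voltage, E is the reversal potential and L is background current. Lowering Ca2+ raises P and so enlarges the term of interest.

A different relationship holds when one restores Ca2+ to these cells and integrates an indicator's fluorescence. That area is roughly the sum of an early spike and a large, delayed wave. Starting at 20 µM removes the wave, which is why such measurements begin at 60 µM.

Our equation contains no wave term. The amplifier reads current directly, and the clamp holds V constant, so brief pulses of 20 µM are suitable.

Full block leaves I(blocker) = L. Subtracting this from the other two currents isolates their hemichannel components, and their ratio is the activity remaining. Hence the fraction inhibited is 1 − [I(molecule) − I(blocker)]/[I(vehicle) − I(blocker)]. Keep the planned pulses and calculate this for each cell.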